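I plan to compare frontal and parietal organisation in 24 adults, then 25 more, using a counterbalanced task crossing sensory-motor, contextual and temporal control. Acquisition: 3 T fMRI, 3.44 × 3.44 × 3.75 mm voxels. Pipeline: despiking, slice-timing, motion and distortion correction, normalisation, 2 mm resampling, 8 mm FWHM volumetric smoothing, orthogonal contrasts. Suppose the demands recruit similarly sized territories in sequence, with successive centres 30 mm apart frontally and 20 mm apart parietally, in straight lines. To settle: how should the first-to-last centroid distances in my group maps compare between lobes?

I start with what volumetric smoothing and normalisation were built for: broad activation blobs in fairly coarse brain images, treated as objects in three-dimensional space. They rely on territories being well separated relative to the blur, on anatomy corresponding reasonably between people, and on distance through the volume being the quantity of interest. Do these territories qualify?

Blur is my first concern, since the parietal centres are closer together. Combining the kernel with the voxel size and haemodynamic spread gives an effective width of roughly 9–10 mm, about half the parietal spacing. Each demand also has its own contrast, so I am not trying to split three peaks within one map. Symmetric smoothing widens each territory without moving its centroid, unless it merges with another cluster or is clipped by the mask.

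Then there is folding. Cortex is a sheet, and sites 20 mm apart along it can lie much closer in the volume, particularly across the intraparietal sulcus. That would matter if the supposed spacings were measured along the surface. Here they lie in straight lines, so they are already the kind of distance the group maps measure.

Finally, I wonder about differences between people. Scatter in location mostly broadens and weakens a group cluster around its average position. Uneven variance and thresholding might shift a centroid by a few millimetres, as a rough estimate, and scaling to the template may stretch both lobes modestly. Erasing the difference would take a 20 mm differential error, which is implausible for similarly sized territories.

I therefore expect first-to-last distances of about 60 mm frontally and 40 mm parietally in both samples. The frontal span should be about 20 mm longer, or 1.5 times the parietal span, measured as Euclidean distance between the centroids of the first and last contrasts.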